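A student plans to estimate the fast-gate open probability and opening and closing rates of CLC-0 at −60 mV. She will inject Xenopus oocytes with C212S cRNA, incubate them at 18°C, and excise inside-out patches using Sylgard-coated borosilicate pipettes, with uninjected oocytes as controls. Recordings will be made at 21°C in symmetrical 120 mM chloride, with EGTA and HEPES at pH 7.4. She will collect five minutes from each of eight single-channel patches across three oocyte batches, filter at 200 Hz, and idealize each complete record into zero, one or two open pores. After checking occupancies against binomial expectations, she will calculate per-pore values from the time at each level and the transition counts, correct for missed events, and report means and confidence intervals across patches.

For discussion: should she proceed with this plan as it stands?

The main thing that could spoil an analysis of complete CLC-0 records is the slow common gate, which shuts both pores together. Its long closures would be counted as time with both fast gates closed, lowering the apparent open probability and opening rate. However, C212S essentially removes slow-gate closure, so idealizing the whole record is appropriate for this construct. Any appreciable residual inactivation should show up as excess time at the zero level in her binomial check.

Bandwidth is the next question, because 200 Hz sounds low for single-channel kinetics. It gives a dead time of roughly one millisecond, whereas fast-gate dwell times at this voltage and chloride concentration are roughly ten to several tens of milliseconds. She will lose a modest fraction of events, which is the situation a missed-event correction handles well. Each pore should carry roughly half a picoampere, so the filtering is useful for separating the levels. Five minutes should supply thousands of transitions per patch.

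A hidden second channel is unlikely to escape notice, since the fairly high open probability would soon produce three or four open pores. The oocyte's calcium-activated chloride channels should be suppressed by EGTA, and uninjected oocytes provide a check on other background activity. Fast gating is sensitive to chloride, pH and temperature, but she has fixed all three.

The calculation also suits two identical, independent pores. Open probability is the fraction of time at level two plus half the fraction at level one. The opening rate is the number of upward transitions divided by total closed-pore time, counting level zero twice and level one once, and the closing rate follows in the same way from downward transitions and open-pore time.

She should proceed as planned. I am fairly confident that the remaining risk of bias from slow gating, missed events or endogenous channels is small, and that her values will describe the fast gate under these conditions.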